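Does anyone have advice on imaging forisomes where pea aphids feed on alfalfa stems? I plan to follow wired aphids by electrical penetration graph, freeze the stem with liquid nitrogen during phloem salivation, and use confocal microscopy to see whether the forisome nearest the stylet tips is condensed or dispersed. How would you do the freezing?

Try hanging the aphid beneath the stem and pouring from above. On melon leaves, tethered aphids' stylets are said to stay embedded more often with far-side pouring than with a direct stream, though still only once per two or three attempts, so prepare spares.

That advantage isn't established for alfalfa stems. Alternate roughly ten pours each way, matching nitrogen preparation, volume, height and wire slack, then compare stylet retention and tissue preservation. Only a big gap will show. Unless direct pouring plainly wins, keep pouring on the side away from the aphid.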